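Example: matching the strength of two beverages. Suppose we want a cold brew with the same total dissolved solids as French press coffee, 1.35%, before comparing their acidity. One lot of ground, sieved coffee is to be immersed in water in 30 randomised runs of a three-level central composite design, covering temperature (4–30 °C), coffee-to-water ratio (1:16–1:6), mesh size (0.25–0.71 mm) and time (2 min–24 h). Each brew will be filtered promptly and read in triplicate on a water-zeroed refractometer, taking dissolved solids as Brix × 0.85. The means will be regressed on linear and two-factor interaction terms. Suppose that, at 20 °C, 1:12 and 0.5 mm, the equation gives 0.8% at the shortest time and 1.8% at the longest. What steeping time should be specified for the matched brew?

Ground coffee gives up its soluble material quickly at first, as broken surface cells are washed out, and then ever more slowly as diffusion empties the particles. With 0.5 mm grounds at 20 °C, most extraction occurs within roughly the first few hours, after which strength approaches a plateau.

The regression cannot follow that shape. With the other factors fixed, linear and interaction terms give a straight line in time. This line reaches 1.35% at (1.35 − 0.8)/(1.8 − 0.8) = 55% of the range, or about 13 hours. The real curve rises well above the line in the middle of the range, so a 13-hour brew will be close to its final strength, perhaps 1.6–1.7% as a rough estimate. That would confound the acidity comparison with a difference in concentration.

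The misfit should appear as centre points lying above their predictions. A quadratic term would help, but observations at 2 minutes, about 12 hours and 24 hours cannot locate a bend that falls inside the first gap.

Thirteen hours should therefore not be specified. The right time is much shorter, probably a few hours or less, and these data cannot fix it. Run a time course at the chosen conditions, sampling at 10 and 30 minutes and at 1, 2, 4 and 8 hours. Read off where it crosses 1.35%, and confirm that time with a fresh brew.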